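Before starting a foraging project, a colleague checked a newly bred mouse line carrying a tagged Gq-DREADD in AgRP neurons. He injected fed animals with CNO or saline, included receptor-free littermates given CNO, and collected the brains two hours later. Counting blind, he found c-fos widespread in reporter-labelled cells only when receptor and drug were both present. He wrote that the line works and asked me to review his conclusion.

Counts like these arise when Gq signalling raises intracellular calcium and excites AgRP neurons, switching on Fos transcription. The marker becomes unreliable when these cells are driven through Gs, which can phosphorylate CREB and prolong feeding with no detectable c-fos response. A Gs line would need validating on pCREB. His receptor couples to Gq, so c-fos was the right choice, and his controls account for injection stress and effects of CNO alone. I agree with his conclusion. He should report the percentage of labelled cells positive per mouse and begin the project.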